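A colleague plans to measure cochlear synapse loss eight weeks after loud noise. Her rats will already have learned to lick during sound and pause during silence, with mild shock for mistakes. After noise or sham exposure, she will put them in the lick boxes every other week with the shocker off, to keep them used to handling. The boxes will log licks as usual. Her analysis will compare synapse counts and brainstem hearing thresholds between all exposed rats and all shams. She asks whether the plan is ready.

The plan is sound. Spaced sessions without shock would deserve attention if the lick counts were used to decide which rats had tinnitus. Under those conditions even shams exceed the baseline cutoff, on the limited evidence available, so that cutoff produces false positives. Someone making such calls would need to judge exposed rats against time-matched shams, or test daily with a mild, capped shock in both groups.

Here, however, exposure alone sets group membership, and the outcomes come from the microscope and the electrodes. No rat is selected, excluded or relabeled because of its licking. If shams start licking freely in silence, whatever the reason, every animal stays in the correct group. Continuing the shock would add discomfort without improving the comparison.

The ordinary precautions are enough. She should handle both groups on the same timetable, count synapses blind at matched cochlear positions, and treat the rat as the unit of analysis. Her conclusions will then describe the effects of noise exposure.

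She should proceed as written, with the shocker off.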